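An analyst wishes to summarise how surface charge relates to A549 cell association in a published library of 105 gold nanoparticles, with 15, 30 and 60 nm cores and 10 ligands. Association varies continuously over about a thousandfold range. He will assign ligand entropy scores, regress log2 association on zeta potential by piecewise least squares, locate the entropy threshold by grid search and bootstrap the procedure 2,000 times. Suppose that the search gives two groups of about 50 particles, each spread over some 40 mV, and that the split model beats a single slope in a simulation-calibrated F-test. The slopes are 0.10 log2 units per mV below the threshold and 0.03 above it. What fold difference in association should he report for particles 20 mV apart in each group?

Your slopes are on a log2 scale, so you multiply each by the charge difference and raise two to that power. A 20 mV separation is about half of each group's span, so the comparison sits comfortably within the data.

The concern worth weighing is whether a few extreme particles could have produced the difference in slopes. A thousandfold range is only about ten log2 units, and the values fill it continuously. With 50 particles spread fairly evenly over 40 mV, one particle at the very edge, lying a full five log2 units off the line, would move the slope by roughly 0.015 per mV. You would need four or five such particles, all pulling the right way, to create the gap of 0.07. Nothing described suggests that, and the bootstrap would show much of any resulting instability.

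Searching for the threshold can also flatter a split model. Calibrating the F-test by simulation addresses this when the search is repeated in each simulation, and bootstrapping the whole procedure carries the threshold uncertainty into your intervals.

Report about a 4-fold difference below the entropy threshold, since 0.10 × 20 is 2 log2 units, and about a 1.5-fold difference above it, since 0.03 × 20 is 0.6. In both groups, the more positive particle has the higher association. Convert the bootstrap slope limits in the same way, and describe these as fitted ratios of geometric mean association within this library.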